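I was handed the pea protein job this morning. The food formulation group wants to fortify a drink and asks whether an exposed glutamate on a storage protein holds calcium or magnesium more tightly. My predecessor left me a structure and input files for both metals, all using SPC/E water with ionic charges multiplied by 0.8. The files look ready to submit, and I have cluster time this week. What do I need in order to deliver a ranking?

That shared 0.8 needs attention first. It can suit magnesium while underbinding calcium, so even perfectly converged runs could hand me a false magnesium advantage of around 3 kJ/mol.

I'll begin with acetate, trying 0.85 for calcium and 0.80 for magnesium, with the partner scaled equally and the boxes neutral. I'll tune each factor until the standard binding free energy lies within its experimental range. Then I'll run the protein, claiming selectivity only if it clearly exceeds acetate's. Since 0.85 lacks validation on proteins, I'll leave a narrow gap undecided.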